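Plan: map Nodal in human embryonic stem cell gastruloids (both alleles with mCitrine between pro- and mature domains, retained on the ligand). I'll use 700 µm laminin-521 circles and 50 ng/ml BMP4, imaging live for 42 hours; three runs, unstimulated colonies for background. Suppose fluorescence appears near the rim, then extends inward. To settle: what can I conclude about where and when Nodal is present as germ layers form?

Fluorescent tagging is most straightforward for abundant, stable intracellular proteins, which tolerate an added domain, sit at neutral pH and outlast chromophore maturation. Nodal is a scarce ligand that is cleaved, secreted and endocytosed, so those assumptions deserve a look.

The first concern is that mCitrine, roughly twice the mass of a mature Nodal chain, could hinder processing or signalling, with no untagged allele to compensate. However, placing it after the cleavage site leaves the cystine knot and C-terminus intact, a position that TGF-β family ligands often tolerate. Nodal also drives its own expression, so a defect large enough to change the overall pattern should stall the inward spread and reduce mesendoderm. A modest change in speed remains possible, but your result makes serious impairment unlikely. Comparing BRA and SOX17 staining with parental colonies at 42 hours would check this cheaply.

The second concern is that some Nodal will be invisible. mCitrine takes roughly tens of minutes to an hour to mature and dims in acidic compartments, while dilute extracellular ligand may fall below background. This favours protein accumulated in and around producing cells and delays the apparent onset. To create a false inward progression, though, detection would have to lag many hours more in the interior than at the rim, which is unlikely in these thin colonies. An early rim signal also fits the preferential response of edge cells to BMP4.

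You can conclude that Nodal protein first accumulates detectably near the rim and then appears progressively further inward as the germ layers form, and that this very likely reflects native Nodal. Report the front's position over time against your unstimulated background, treating onset times as slightly late and dark regions as below detection. The map alone does not show which cells are responding, or whether the advance comes from ligand travelling inward or successive cells switching on production.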